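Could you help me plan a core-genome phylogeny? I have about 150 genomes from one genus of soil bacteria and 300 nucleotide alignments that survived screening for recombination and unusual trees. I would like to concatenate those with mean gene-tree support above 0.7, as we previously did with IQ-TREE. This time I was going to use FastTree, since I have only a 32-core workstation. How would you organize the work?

I would keep IQ-TREE for the gene trees. FastTree gives considerably higher supports to the same alignments, so your old threshold could go from retaining around half the loci to retaining almost all of them, without any warning.

First, run 32 jobs at a time using `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. It will take several times longer, but narrowing the models with `-mset` helps.

Next, take the mean over all internal branches, zeros too, and divide by 100. Apply 0.7, then look at the histogram and the proportion surviving.

If that proves too slow, use double-precision `FastTree -nt -gtr -gamma` with its own cutoff, chosen to mimic IQ-TREE's verdicts on about 50 representative loci. This shortcut hasn't been validated, so try it on a second batch. Return to IQ-TREE if the programs order the loci very differently.

Finally, analyze the concatenation in IQ-TREE with model selection and several independent searches. Compare it with a tree from all 300 loci, because an accuracy gain from filtering is unestablished. Publish the program, model and retained proportion beside your cutoff.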